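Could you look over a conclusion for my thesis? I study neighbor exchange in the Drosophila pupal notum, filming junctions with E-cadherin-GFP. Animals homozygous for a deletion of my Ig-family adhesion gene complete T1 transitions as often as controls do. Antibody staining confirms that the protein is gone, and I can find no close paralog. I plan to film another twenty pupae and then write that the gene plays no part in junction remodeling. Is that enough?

I would spend that microscope time on mosaics. Your deletion removes the protein from all competing junctions together. If their fate depends on which adheres more strongly, exchanges may proceed normally. Neither a clean null, the lack of a paralog, nor twenty more pupae addresses that possibility.

First, recombine the same deletion onto an FRT chromosome and induce small, marked clones with heat-shock FLP. Choose a marker you can distinguish from your junction signal.

Next, identify quartets at the start of each movie and record the position and genotype of all four cells and every cell touching them. Those outer cells can matter even if your antibody shows nothing at the shrinking junction.

Then sort the quartets according to whether the mutant cells are separating, coming together, or surrounding the group, and whether one or both of each pair are mutant. Take the most care here. An average over everything near a clone can look almost normal while one arrangement fails frequently.

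When comparable wild-type exchanges have finished, score each quartet as keeping its old junction, stuck at a four-way vertex, completed, or abnormally sorted. Calculate defective quartets divided by quartets scored for each class. Compare these fractions with fully wild-type neighborhoods in the same notum and with your homozygotes. Excess failures in mixed classes would point to relative adhesion.

Finally, see whether the vulnerable positions fit your staining and the results of clones lacking the binding partner, if you know it.

This reasoning comes from a small body of retinal work and may not hold in the notum. Even a clear defect would not establish that normal cells use an imbalance to drive exchange. For now, write, "T1 transitions were completed when all cells lacked the protein; effects of unequal levels between neighbors were not tested." You can strengthen that if every well-sampled class proves normal.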